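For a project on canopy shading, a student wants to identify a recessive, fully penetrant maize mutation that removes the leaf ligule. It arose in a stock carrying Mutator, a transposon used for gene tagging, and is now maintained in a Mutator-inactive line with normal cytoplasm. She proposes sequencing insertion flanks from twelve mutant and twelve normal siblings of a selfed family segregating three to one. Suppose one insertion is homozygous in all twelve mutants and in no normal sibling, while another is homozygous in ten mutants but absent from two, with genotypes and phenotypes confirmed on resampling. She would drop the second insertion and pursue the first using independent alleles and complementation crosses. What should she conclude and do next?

Let's see whether those two exceptional plants really rule out the second insertion. With a single recessive mutation in a selfed family, every mutant should carry two copies of the causal allele. Scoring mistakes or swapped samples could break that pattern, but resampling has confirmed both genotype and phenotype.

Could the element have jumped out and left a damaged gene behind? That would give mutants without the insertion, but this line is Mutator-inactive, and both copies would have to be lost in each plant. Mutator alleles can also be suppressed when the system is silenced, which I know from maize genetics, but that gives normal-looking plants carrying an insertion, the opposite of these exceptions. A second, unlinked liguleless mutation would push the family towards nine to seven, and we have three to one. It is a little odd that both exceptions lack the insertion entirely, since recombination would usually leave heterozygotes, but that does not make it a better candidate than one that fits every plant.

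Now, what would give the first insertion its perfect record if it were innocent? Chance without linkage is negligible, at one in four for each of twelve mutants. Sitting near the real mutation would do it easily, though. Twelve mutants represent only twenty-four meioses, so a passenger five centimorgans away would show no recombinants among them almost a third of the time. The real lesion need not even be an insertion.

Her proposed follow-up addresses exactly that. A passenger's gene should not yield independent alleles that remove the ligule and fail to complement her mutant, whereas the causal gene should. Sequencing more siblings would narrow the interval without providing that proof. I also know that liguleless1 and liguleless2 are classical recessive maize loci, so if the flank maps near either, that identifies the natural tester for her crosses.

I am confident that her plan is sound. She should treat the first insertion as a linked candidate whose causal role is unproven, drop the second, and go ahead with the independent alleles and complementation crosses.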